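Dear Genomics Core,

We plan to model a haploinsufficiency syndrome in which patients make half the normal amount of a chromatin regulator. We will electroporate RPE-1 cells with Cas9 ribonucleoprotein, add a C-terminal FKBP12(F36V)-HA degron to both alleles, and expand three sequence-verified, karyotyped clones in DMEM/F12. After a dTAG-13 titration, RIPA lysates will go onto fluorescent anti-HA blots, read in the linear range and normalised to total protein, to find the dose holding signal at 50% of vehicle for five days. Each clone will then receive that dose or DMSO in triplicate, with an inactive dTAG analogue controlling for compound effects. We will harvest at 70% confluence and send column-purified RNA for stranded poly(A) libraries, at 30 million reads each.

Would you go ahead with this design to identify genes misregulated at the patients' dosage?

The value of your gene list rests on whether half the HA signal means half the normal amount of regulator.

Several possible problems are already covered. Linear fluorescent detection and total-protein normalisation make the blot quantitative, and tagging both alleles leaves no untagged pool. The inactive analogue addresses compound effects, while three karyotyped clones limit clonal accidents. Partial degradation can drift, but you are selecting a dose that holds for five days.

The reference point is less secure. Anti-HA sees only the fusion, so it cannot compare your clones with unedited cells. A degron tag can alter abundance without any ligand, through changed stability or expression. If a tagged clone started at, say, 60% of normal, your vehicle sample would already resemble a patient and the treated sample would sit at 30%. The blot would still show a perfect halving, and neither sequence verification nor the inactive analogue would reveal the error.

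The blot also sees only what the lysis recovers. RIPA without thorough sonication or nuclease treatment can leave tightly bound chromatin proteins in the discarded pellet. If free and bound molecules are depleted unequally, the soluble signal could halve while the pool acting on genes barely changes. You might then find few responsive genes and wrongly infer tolerance of half dosage. Normalising to total protein cannot correct that selective loss.

I would make two changes before sequencing. First, run the titration on whole-cell lysates made in hot SDS and sonicated, with no pellet discarded. Second, probe with an antibody against a native epitope away from the tag, alongside parental RPE-1 cells, and set each clone's dose to 50% of the parental level, using only clones whose untreated level is near normal. I cannot tell how large either bias is for this protein, but I am confident that the present controls would miss both, leaving a real risk of profiling a dosage different from that of your patients.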